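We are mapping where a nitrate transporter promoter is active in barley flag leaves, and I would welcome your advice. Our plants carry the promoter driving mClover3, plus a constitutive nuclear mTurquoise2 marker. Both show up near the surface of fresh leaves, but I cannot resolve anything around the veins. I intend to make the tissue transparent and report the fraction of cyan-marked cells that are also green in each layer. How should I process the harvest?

Fluorescent proteins differ in how well they survive clearing, and their survival depends on the fixation beforehand. A quick fix could keep your cyan marker while losing the green, giving convincing images and a falsely low fraction.

In rice blades cleared with ClearSee, mTurquoise2, mKOκ and tdTomato hold up after 1.5 hours of fixation, but mClover3 requires both surface scraping and three hours. Switching to mNeonGreen would be a poor bet, as it fades even with scraping or overnight fixation. This guidance is qualitative and may not transfer to barley, so begin with spare leaves and the conditions for your more demanding protein.

1. Pass a sharp razor over the adaxial face two or three times, keeping it wet. This may help fixative enter, although that explanation is unproven.
2. Mount a scraped piece about 4 cm long in PBS, scraped side towards the objective, and image it alive. For mClover3, use 506 nm excitation and collect 513–523 nm.
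3. Promptly cut 5 mm scraped pieces of the same leaf into 4% formaldehyde, newly prepared from paraformaldehyde, with 0.1% Silwet L-77.
4. Fix for three hours at room temperature, all under vacuum. Vent and reapply it five times at the outset and every 15 minutes afterwards. Sinking does not show that fixation is complete.
5. Wash for one minute in PBS, repeat, and image some pieces immediately.
6. Gently shake the remainder at room temperature in ClearSee (w/v: 10% xylitol, 15% sodium deoxycholate, 25% urea). Renew it every one to three days, budgeting up to four weeks.
7. Compare all three stages at equal depth and settings in each channel, with similarly processed wild type for background.

Process the harvest if shallow cells retain both colours and scraping has spared the layers you need. If green fades, adjust scraping and fixation first, or work with live scraped leaves.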